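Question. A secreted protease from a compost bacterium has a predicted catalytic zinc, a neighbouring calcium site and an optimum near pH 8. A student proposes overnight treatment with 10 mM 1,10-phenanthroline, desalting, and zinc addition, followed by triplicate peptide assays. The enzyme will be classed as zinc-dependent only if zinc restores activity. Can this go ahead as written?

Model answer. The design makes reversibility a condition of the verdict, while relying on a single means of depletion. Yet a treatment can both withdraw a component and spoil its seat. Wherever that happens, the test returns a negative however essential the component is.

If phenanthroline does this to the protease, the student will misclassify it. Many zinc proteases recover well from this chelator, but the collagenase T peptidase domain, which also has calcium near its zinc, can remain impaired whether given zinc, calcium or both. Its site may become distorted, though nobody has shown this. The same domain recovers from EDTA, provided that both metals are supplied. Findings differ among laboratories, so this is grounds for a check on the new enzyme.

The plan first needs a pilot with three arms: 10 mM phenanthroline, 10 mM EDTA and a mock, all overnight at 4 °C. Each is desalted and divided among no metal, zinc, calcium and both, with zinc titrated for the buffer. The student should choose the chelator by recovery relative to the doubly supplemented mock, accept a reproducible few-fold gain above a nonzero baseline, and record failed rescue as inconclusive.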